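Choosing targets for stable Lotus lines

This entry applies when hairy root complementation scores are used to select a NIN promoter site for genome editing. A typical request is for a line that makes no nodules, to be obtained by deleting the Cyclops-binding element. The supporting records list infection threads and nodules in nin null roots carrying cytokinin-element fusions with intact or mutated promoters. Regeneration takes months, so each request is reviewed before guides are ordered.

1. Look up the enhancer length on the plasmid map. A region of about 1 kb rescues weakly enough that a Cyclops-site mutation prevents nodules, making the site look like a better target than it is.

2. Require scores from a region of about 5 kb, joined to the 3-kb promoter. Include the 472-bp core, roughly 2.4 kb upstream and 2.2 kb downstream. This matters most, because the longer region rescues better and supports nodules even when the site is mutated.

3. Tabulate the fractions of transgenic root systems with threads, any nodules and infected nodules. Use fluorescent rhizobia and sections, because uninfected nodules still count as organogenesis.

4. Reject the target for a nodule-free line if nodules persist with the longer enhancer. Expect this outcome for the Cyclops-binding element.

5. If the line is still wanted for infection work, plan for a partial defect. Deleting the native element reduces root hair threads without eliminating them. The length recommendation rests only on hairy root work at this locus, so check the edited plants directly.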